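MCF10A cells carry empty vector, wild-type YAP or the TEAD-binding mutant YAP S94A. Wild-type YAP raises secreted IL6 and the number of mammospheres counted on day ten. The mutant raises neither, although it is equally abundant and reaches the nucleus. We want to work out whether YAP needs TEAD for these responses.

As a simplification, write YAP's effect as T + S, its contributions through TEAD and serum response factor (SRF). S94A weakens association with both, so its effect approaches zero whether T is positive, zero or negative. Indeed, TEAD depletion can increase responses that S94A abolishes.

To isolate T, keep YAP wild-type and deplete all expressed TEADs, confirming that CYR61 and ANKRD1 fall. Then calculate:

R = (YAP − vector with TEAD shRNA) / (YAP − vector with control shRNA) ≈ S/(T + S).

In healthy cells, R near zero supports a TEAD requirement. R near or above one argues against it.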